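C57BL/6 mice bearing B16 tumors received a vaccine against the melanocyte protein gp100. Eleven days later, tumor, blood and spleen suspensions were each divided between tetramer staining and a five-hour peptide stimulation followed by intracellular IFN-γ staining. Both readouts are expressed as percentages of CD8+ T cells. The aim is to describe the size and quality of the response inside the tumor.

Let N be the true frequency of specific cells, d their probability of staining with tetramer, and f their probability of making detectable IFN-γ. With backgrounds removed, the measurements are T = Nd and G = Nf.

The customary functional fraction is therefore G/T = f/d, which equals f only when tetramer finds every cell. Sparse or low-affinity receptors reduce d. They can reduce f much less, because hours of plentiful peptide trigger insensitive cells, and even faint producers score positive. Soon after priming against self, d can thus fall below f in tumors despite real dysfunction.

What you can calculate is relative detection, T/G = d/f. If it is near one in blood but lower in tumor, suspect tetramer undercounting there. N remains unknown, since two equations cannot fix three unknowns.

Because positivity ignores response strength, measure that separately. Compare IFN-γ brightness, TNF-α coproduction and CD107a among responders across tissues. Titrate peptide tenfold and divide by each sample's plateau response, where lower intermediate values indicate lower avidity.

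This mechanism is inferred from limited evidence. High-affinity receptors or prolonged exhaustion may reverse the inequality, so calculate it for each mouse.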